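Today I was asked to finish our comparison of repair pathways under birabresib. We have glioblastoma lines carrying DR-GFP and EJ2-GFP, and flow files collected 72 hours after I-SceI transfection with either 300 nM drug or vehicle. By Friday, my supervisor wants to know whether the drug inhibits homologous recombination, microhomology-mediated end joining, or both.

I cannot interpret these files yet. Birabresib can raise EJ2-GFP fluorescence without I-SceI, making inhibited repair look normal. That is known from just one line, so I will check both of ours, giving drug or vehicle for 72 hours with and without nuclease. If the uncut baselines agree, the usual comparison stands. If the drug lifts a baseline appreciably against the induced signal, subtraction is unreliable. I will flag the result as confounded and remeasure with pre-cut, non-replicating plasmids, normalized to intact plasmids under each treatment, as supporting evidence for chromosomal repair.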